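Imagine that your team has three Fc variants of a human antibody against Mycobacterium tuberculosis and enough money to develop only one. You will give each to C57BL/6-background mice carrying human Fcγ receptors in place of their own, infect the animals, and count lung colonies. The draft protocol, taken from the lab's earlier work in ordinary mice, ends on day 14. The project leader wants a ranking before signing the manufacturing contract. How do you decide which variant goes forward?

Before you rank anything, move that harvest to about day 21. Even untreated, these humanized animals can have fewer lung bacteria than wild-type mice at two weeks, catching up by four. Low controls leave less room to show protection, so you could discard your best variant. Dose one day before infection and again on day 10, then rank by the reduction in log10 counts against humanized controls. Anti-human antibodies typically rise later, around weeks four to five. The evidence for this timing is limited, so check untreated burdens in your own colony.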